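Spin clumped synuclein protein through layers of sugar solution, and its long fibers collect near the bottom of the tube. Unfortunately, compact clusters of the same protein can collect there as well. Anyone who labels that fraction "fibers" will find too many fibers and too few clusters.

Researchers measuring DNA damage face their own uninvited guest. They tag breaks with fluorescent building blocks and measure the DNA's glow in a gel, but fluorescent impurities can travel to the same spot. Both measurements reveal where material ends up, and neither reveals how many kinds of material are there.

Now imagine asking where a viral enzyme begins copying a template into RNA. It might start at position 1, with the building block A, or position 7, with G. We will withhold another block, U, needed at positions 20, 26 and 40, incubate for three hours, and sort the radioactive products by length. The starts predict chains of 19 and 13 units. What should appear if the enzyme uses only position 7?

One band seems the obvious answer, but there may be two. The enzyme can get past position 20 by inserting a wrong block or finding a trace of U, and then stall at 26. That chain is 19 units long. Like the clusters among the fibers, it occupies a place reserved for something else, and suggests a start that was never used.

Because a missing nucleotide is a leaky barrier, the longer band shows only how much RNA could, at most, have begun at position 1. The direct test is to examine how the chains begin. Repeat the reaction with the radioactivity solely in GTP's outermost, or gamma, phosphate, which only a chain's first unit retains. Avoid phosphate-removing enzymes, and run an inactive-polymerase control. If the longer band lights up only with active polymerase, it contains overshooting RNA from position 7.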